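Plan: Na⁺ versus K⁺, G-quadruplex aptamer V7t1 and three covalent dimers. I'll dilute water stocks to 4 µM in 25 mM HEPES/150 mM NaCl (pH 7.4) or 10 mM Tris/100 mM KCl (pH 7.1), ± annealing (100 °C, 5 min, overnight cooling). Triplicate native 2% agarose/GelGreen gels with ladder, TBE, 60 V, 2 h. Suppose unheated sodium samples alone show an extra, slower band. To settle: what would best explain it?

The best explanation is a kinetically trapped intermolecular G-quadruplex assembly, most likely two V7t1 strands together or, for the covalent constructs, a dimer of dimers.

G-rich strands can associate in concentrated stocks or as salt is added, either by sharing strands in a quadruplex or by stacking folded units. These structures can rearrange very slowly at room temperature, so dilution to 4 µM need not separate them. Heating to 100 °C erases that history, and slow cooling at low concentration favours folding within a single molecule. The band's absence after annealing in the same sodium buffer is what marks it as metastable.

Potassium stabilizes G-quartets more strongly than sodium and often selects a different fold. Here it apparently favours the faster-migrating form even without heating, whereas sodium lets the associated form arise or persist. The gel doesn't say whether association began in the stock or on dilution.

The buffers also differ in buffering agent, pH and salt concentration, so could one of those be responsible? The bases barely change protonation between pH 7.1 and 7.4, neither Tris nor HEPES fits the quadruplex's central channel, and 100 versus 150 mM salt is a modest change in screening. Cation identity is much the likeliest cause. All samples also run in the same TBE with the same stain, so the gel alone would not create a difference between heated and unheated aliquots. Weak complexes may dissociate during the run, which makes band intensity only a rough guide to their abundance.

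The ladder gives only an apparent size, because quadruplexes migrate differently from duplex DNA. Record the band as a higher-order species that is favoured in sodium and removed by annealing, and treat annealed and unheated sodium samples as different preparations in subsequent binding work.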